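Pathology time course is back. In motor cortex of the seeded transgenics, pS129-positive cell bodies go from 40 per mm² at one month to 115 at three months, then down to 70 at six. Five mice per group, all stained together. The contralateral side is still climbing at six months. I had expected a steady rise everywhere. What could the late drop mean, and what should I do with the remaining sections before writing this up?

My best bet is that inclusion-bearing neurons are dying faster than new inclusions form, with the contralateral side lagging because it was seeded more slowly. Alternatively, inclusions may be compacting, losing pS129 signal or being cleared. First check the individual mice, since one or two could drive this drop, and confirm that no badly affected animals were lost before six months.

Then I would use the sections in this order:

1. Count NeuN and Nissl neurons blind, by layer, on both sides at matched levels, including unseeded controls if available. Measure cortical thickness too. Loss would support death, but 45 cells per mm² is small enough to miss.
2. Stain with p62 and an aggregate-selective synuclein antibody alongside pS129. Plenty of inclusions lacking pS129 would suggest altered phosphorylation or epitope masking. If your line is GFP-tagged, identify inclusions by compact GFP, then score pS129 and pyknosis, since the few lacking pS129 often sit in dying cells.
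3. Score inclusion shape and neuritic pathology separately, since compact inclusions may fail your cell body criteria. Split counts by NeuN and GFAP too. Depending on the line, late inclusions can be mostly in long-lived astrocytes, masking a steeper neuronal decline.
4. Add Iba1 and CD68 to look for microglia engulfing affected cells. Cleaved caspase-3 is a lower priority because dying cells are rarely caught.

Keep one series in reserve. Write it up as an ipsilateral peak followed by a decline, testing the interaction of side and time with mouse as a random effect. Unless the counts show loss, present death as the likely interpretation.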